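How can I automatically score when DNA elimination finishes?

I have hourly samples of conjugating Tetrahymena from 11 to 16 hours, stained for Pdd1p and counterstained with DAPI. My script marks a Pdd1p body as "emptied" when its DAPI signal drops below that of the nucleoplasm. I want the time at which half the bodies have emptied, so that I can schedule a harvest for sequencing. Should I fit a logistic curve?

Fix the "emptied" rule before fitting anything. DAPI-dim Pdd1p bodies light up with anti-DNA antibody and are probably still rich in DNA, so you risk harvesting too early. The reason for the dimness is unknown, and other dyes might mislead you too. Stain each time point with an antibody against double-stranded DNA, outline bodies by Pdd1p, and compare them with nucleoplasm after subtracting background. Check that DNase removes the signal, and add fluorescence in situ hybridization for an eliminated repeat. This gives qualitative evidence that DNA remains. Timing excision requires a separate assay.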